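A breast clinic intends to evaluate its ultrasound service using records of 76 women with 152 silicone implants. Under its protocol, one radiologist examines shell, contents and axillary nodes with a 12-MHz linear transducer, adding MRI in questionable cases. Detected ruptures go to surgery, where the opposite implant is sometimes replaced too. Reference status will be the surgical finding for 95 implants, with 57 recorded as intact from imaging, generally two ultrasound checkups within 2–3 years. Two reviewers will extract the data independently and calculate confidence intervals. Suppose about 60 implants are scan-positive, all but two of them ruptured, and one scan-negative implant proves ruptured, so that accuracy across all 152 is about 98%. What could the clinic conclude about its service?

The obvious reading is that the service performs very well, with 58 ruptures detected, two false alarms and one miss.

What could undo this is that 57 implants are called intact on imaging alone. A rupture repeatedly missed by ultrasound would be scored as a correct negative, which can only flatter the result. However, surgery also checked about 35 scan-negative implants and found just one ruptured. At that rate, the unoperated group would hide roughly two more ruptures, lowering accuracy to about 97% and sensitivity from 98% to about 95%. Pulling accuracy down to 90% would take about a dozen hidden ruptures, or one in five. That is unlikely, especially as the operated negatives came from women whose other implant had failed, so they were probably at no lower risk.

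The favourable reading holds for this radiologist and protocol, including selective MRI. The clinic should report the surgically verified accuracy of 92 in 95, about 97%, with confidence intervals, noting that the overall 98% is probably slightly optimistic and that sensitivity is less precisely known.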